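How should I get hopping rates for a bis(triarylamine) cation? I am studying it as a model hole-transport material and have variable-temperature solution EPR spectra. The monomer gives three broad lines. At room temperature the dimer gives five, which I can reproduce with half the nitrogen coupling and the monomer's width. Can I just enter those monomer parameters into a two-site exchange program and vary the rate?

Measure the hidden proton couplings by ENDOR and include them in the exchange model first. Your monomer's width contains unresolved proton structure, which hopping narrows by up to √2. Finite hopping also adds broadening, and the two effects can cancel. Your five-line fit thus shows neither that protons are negligible nor that exchange is fast. Holding the apparent width fixed can give poor fits or inflated rates.

Compare frozen-solution proton ENDOR of the dimer and a monomer that includes the linker. If they match, simulate the spectra to check DFT couplings, which can overweight the linker. Add the largest isotropic proton couplings alongside nitrogen, with each nucleus coupled only while the spin occupies its site.

At every temperature, refit the monomer's residual width using this model with negligible exchange. Reusing the old width counts protons twice. Fix the new widths and fit only the dimer's rate.

Compare near-infrared bands too, because this model does not apply to coherent delocalization. The approach rests on one dimer, so fit with and without protons to see your own bias.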